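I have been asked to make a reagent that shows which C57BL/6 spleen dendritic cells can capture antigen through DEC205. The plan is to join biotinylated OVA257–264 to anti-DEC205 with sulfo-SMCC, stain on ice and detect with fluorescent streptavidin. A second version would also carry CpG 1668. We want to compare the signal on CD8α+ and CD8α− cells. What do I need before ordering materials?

I need a different antigen format. This short peptide binds dendritic cells independently of DEC205, even on ice. CD8α+ cells would stay brighter, but CD8α− cells would stain too, and I would wrongly credit the receptor.

A genetic fusion to full-length ovalbumin removes that binding. So does coupling a 36-residue peptide containing OVA257–264 and OVA323–339, which lets me keep our chemistry. Neither protects the second version, because phosphorothioate CpG binds by its own route.

For each version I will stain both subsets on ice at 30 nM, comparing bare antibody, conjugate and an isotype with identical cargo. The bare antibody has no biotin, so that comparison needs an anti-IgG secondary. Parallel tubes get 100 µg/ml unlabelled anti-DEC205, 15 µM free unmodified peptide or 5 µM non-stimulatory phosphorothioate oligonucleotide 15 minutes earlier, and I will read those with streptavidin. With CpG attached, a single competitor can fail even when its route is active.

I will order the biotinylated long peptide and map receptor binding with the CpG-free version.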